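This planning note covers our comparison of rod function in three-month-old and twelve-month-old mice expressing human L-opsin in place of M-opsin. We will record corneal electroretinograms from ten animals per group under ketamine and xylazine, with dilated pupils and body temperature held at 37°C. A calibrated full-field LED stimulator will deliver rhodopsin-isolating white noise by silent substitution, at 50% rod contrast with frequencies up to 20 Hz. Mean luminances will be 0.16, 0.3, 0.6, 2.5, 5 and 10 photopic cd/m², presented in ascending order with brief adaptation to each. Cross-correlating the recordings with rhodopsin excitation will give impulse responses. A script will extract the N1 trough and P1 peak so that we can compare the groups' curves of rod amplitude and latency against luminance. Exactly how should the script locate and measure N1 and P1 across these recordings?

The obvious script takes the first minimum as N1 and the following maximum as P1. That assumes the waveform keeps its polarity and origin at every luminance.

Temperature control removes cooling as a source of latency shifts. Anesthetic drift and brief adaptation are confounded with ascending luminance, but should mainly alter size and timing. The 20 Hz limit broadens peaks and adds side lobes, so a small early dip need not be N1.

The light itself is harder to dismiss. Toward 10 cd/m², the background desensitizes rods while cones become more responsive. Silent substitution cancels cone excitation by driving LEDs in opposition, and although L-opsin improves the spectral separation, calibration cannot guarantee cancellation within the eye. A small residual cone contrast, possibly opposite in sign to the rod contrast, could rival the weakened rod signal. The balance between rod pathways also changes with adaptation. The response could therefore shrink, change shape or invert within this series, though results on inversion differ between labs. A trough-then-peak search would still return numbers, but might turn an inversion into an apparent latency jump or age effect.

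The script should therefore establish waveform identity before naming peaks. It should normalize the cross-correlation by stimulus power, preserve its sign, and take the baseline and noise standard deviation from lags of −250 to −50 ms. At each luminance, it should build a template by averaging both ages equally and locate the main deflections of either sign between 0 and 250 ms.

Where the template shows the trough-then-peak form of the dimmest conditions, each animal's N1 and P1 should be the local extrema within 20 ms of the template's. The outputs are both latencies from zero lag, baseline-to-N1 amplitude and N1-to-P1 amplitude. Deflections below three noise standard deviations, or on a window edge, receive no latency.

This should work well at the dim levels, while inversion at brighter ones is a real but unconfirmed risk. Individual traces should be checked against the dim template, blind to age, since the groups could change at different luminances. Any reversed or reshaped responses should be reported separately as signed extrema, outside the rod N1 and P1 curves.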